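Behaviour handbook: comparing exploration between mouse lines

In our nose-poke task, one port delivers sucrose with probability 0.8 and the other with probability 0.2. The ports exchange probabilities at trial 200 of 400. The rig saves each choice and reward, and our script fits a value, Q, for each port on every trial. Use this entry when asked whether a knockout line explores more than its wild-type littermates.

Counting pokes at the lower-valued port is not enough. After reversal, that port is usually the old favourite, so stronger habit looks like exploration. Habit can outlast relearning by dozens of trials. Neither keeping only late trials nor fitting separate learning rates for wins and losses removes the problem.

1. Identify each mouse's old favourite from its pre-reversal choices and extract pre-choice values. This establishes which way habit pulls.

2. After reversal, calculate the proportion choosing old when Q(old) < Q(new), and the proportion choosing new when Q(new) < Q(old). The first mixes habit with exploration. The second opposes habit but may reflect fast relearning. Report both denominators, because the second is often small.

3. Calculate the lower-value choice rate on the pre-reversal plateau, which is cleaner because habit and value agree. General randomness should raise both phases. An excess only at the old port after reversal, especially in unrewarded runs, suggests habit or slow relearning.

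4. Refit the whole session with a choice trace per port, giving habit its own term. Start at zero and update H ← H + η(c − H), where c is 1 if chosen and 0 otherwise. Use P(old) = logistic(βΔQ + κΔH), taking differences as old minus new. Estimate η, because one-trial stickiness misses slow habits. Lower β means more randomness, and higher κ means stronger habit.

5. Cross-validate hierarchical models in which genotype affects β, κ or learning rates, since each could raise the score.

6. Simulate lines differing only in habit, then only in randomness, on our schedule, and rerun everything. This is necessary because the procedure is not a validated correction. If it cannot separate them, report a "lower-value choice rate" with both interpretations.

Habit here means a reversible bias. Claiming outcome insensitivity requires a sucrose devaluation test.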